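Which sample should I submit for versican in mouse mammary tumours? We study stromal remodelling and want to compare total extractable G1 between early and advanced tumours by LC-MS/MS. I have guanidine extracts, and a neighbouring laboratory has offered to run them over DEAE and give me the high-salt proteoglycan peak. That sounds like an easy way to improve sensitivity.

Submit the unfractionated extract. Remodelling can release G1 as versikine, which has no glycosaminoglycan chains and largely misses the high-salt peak. In aneurysmal aorta, proteoglycans are enriched only about threefold, and enough G1 escapes that its signal ends up below the extract's. G3 tends to climb, so total versican can conceal the drop. Your tumours may differ, especially if cleavage is slight. Test both preparations from each stage at the same peptide load, and work out the peak-to-extract ratio separately for G1 and G3.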